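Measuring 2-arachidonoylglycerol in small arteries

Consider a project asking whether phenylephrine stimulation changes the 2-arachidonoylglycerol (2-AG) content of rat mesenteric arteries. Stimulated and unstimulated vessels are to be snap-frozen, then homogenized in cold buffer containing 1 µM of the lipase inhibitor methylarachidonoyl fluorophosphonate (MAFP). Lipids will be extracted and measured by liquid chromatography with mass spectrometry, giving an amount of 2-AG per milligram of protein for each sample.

The signal in this assay comes from the 2-AG that survives between freezing and extraction. Lipases remain active when tissue is thawed and disrupted, so an unprotected sample can lose part of the lipid it contained. The inhibitor is there to limit that loss.

MAFP calls for more restraint when the measurement is tension. In intact, phenylephrine-contracted rat mesenteric arteries, concentrations above 30 nM may cause relaxation by themselves, which could be mistaken for an enhanced response to 2-AG. Such experiments start at 30 nM and include an inhibitor-only control against vehicle.

Here, MAFP first meets the tissue in the homogenization buffer. There is no tone to lose, and the readout is lipid content. The usual micromolar concentration is therefore appropriate, and a tension control would serve no purpose.

Keep 1 µM MAFP in the buffer for both groups. Homogenize on ice, add a deuterated internal standard and extract promptly, treating all samples alike. Then normalize 2-AG to protein and compare stimulated with unstimulated vessels.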